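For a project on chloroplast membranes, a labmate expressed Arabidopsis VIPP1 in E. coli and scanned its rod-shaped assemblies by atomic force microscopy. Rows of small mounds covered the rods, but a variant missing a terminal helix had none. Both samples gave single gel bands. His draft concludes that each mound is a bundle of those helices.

The conclusion is premature, because lipid bound to those helices would also form rows and vanish with them. Septin images suggest that bacterial lipid can outlast detergent lysis, salt washes and two affinity columns, though they prove nothing about these rods.

He should extract each variant and a buffer control with chloroform and methanol, then use thin-layer chromatography with standards to seek E. coli phospholipids and detergent. If lipid appears, he should strip it with CHAPS, dialyze and rescan intact rods. Negative, sensitive assays and fixed, bundle-sized mounds would favor protein.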